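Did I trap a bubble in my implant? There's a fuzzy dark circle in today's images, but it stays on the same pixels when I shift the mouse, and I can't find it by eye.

No, that's almost certainly dust in the imaging path. A bubble would move with the mouse, whereas a spot that stays on the same pixels belongs to the rig. A fuzzy dark circle is typically the shadow of a speck on the camera's protective window or a nearby filter, often too small to see by eye.

To confirm it, image an evenly lit white card, slightly out of focus, or a fluorescent slide if you use fluorescence. Closing the aperture, if you have one, should make the shadow smaller and darker. Then mark the camera's orientation and rotate it a little relative to the optics. If the spot stays on the same pixels, the dust is on the camera. If it moves, look at the nearest filter or rear lens surface, turning each in turn to find the culprit.

With the camera off, remove it, hold it facing down and give the window a few puffs from a hand bulb blower. Treat a dusty filter or lens the same way. Avoid canned air, which can spray propellant. Take another blank image, and if the speck remains, use one pass of a sensor swab with the manufacturer's recommended fluid. If that doesn't shift it, it may be behind a sealed window, which is a job for the manufacturer.

Today's data are probably fine. A stable, partial shadow largely divides out of dF/F or dR/R, leaving a slightly noisier patch. For structural images, divide by a normalized blank image after subtracting a dark frame from both. Take that blank before you rotate or clean anything, using today's optical settings, and apply it before motion correction, which would otherwise make the shadow wander. Until it's cleaned, just position the mouse so your region of interest avoids the spot.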